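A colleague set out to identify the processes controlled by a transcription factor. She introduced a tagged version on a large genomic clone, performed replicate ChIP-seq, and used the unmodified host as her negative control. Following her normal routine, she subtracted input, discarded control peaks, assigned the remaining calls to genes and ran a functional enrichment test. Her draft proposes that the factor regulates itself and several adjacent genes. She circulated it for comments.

**Review**

The claim about adjacent genes rests on the region where these controls are least dependable. The clone adds copies of that region, and their reads are counted at the native locus. Multiplying ChIP and input by the same amount also multiplies their difference, which can lift background over a genome-wide cutoff. The host has no added copies to reveal this, while every tagged replicate does have them. I recommend the following revision.

Begin by establishing the clone's entire span from its records, its aligned end sequences, or the block of elevated input coverage in the tagged samples. Masking only the factor's gene would miss the flanks.

Next, compare the number of calls in that span with N × L/G, the total call count times the fraction of the mappable genome covered by the clone. Inspect equally long windows on both sides to allow for natural clustering. If both density and motif frequency are unremarkable, marking the calls may suffice.

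Otherwise, **exclude the whole span, including its most significant peaks**. This is the change that matters most. Derive the binding motif from what remains, so that doubtful calls cannot help validate themselves.

Return peaks individually, and only where something independent supports them, such as a convincing motif beside a well-defined summit. Measure how often random windows of matching size in the span pass the same test. Frequent matches make it weak evidence. The proposed self-regulation must meet this standard or remain an open question.

Verify that the revised list has no pile-up ending at the clone's boundaries and that the omitted calls are comparatively motif-poor. Only then redo gene assignment and enrichment, stating the span and the fate of each peak within it.

This precaution rests on limited experience with subtraction-based calling, its copy-number explanation is untested, and it may sacrifice real motif-free sites. Comparing ChIP/input ratios across genotypes is better in principle, but she should still inspect the span afterward.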